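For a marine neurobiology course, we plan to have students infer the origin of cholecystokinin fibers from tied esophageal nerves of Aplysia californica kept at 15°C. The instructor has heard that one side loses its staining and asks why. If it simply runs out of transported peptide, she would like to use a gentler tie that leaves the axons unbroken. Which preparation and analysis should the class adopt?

**Rationale.** The fading side is the one disconnected from gut cell bodies, but the mechanism has not been shown. Degeneration is one possibility, and a gentler tie is not known to give the same result. We will therefore use a severing tie.

**Timing.** Staff will operate three days before fixation, since shorter waits have been undependable at the bench.

**Analysis.** Students will compare each side's mean intensity with the intact nerve at identical settings. They should expect no gut-side buildup, and will read ganglion-side loss as indicating a mostly peripheral origin.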